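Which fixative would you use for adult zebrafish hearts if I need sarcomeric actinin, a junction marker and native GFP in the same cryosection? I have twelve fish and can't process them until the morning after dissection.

I would use 2% methanol-free paraformaldehyde in PBS overnight at 4 °C, with the hearts going in as soon as they are dissected. This preserves native GFP and actinin, fits your schedule, and masks junction epitopes less than the usual 4%.

Rinse each heart in PBS with heparin to clear autofluorescent blood, then briefly in about 100 mM KCl to relax the sarcomeres. Fix in at least 1 mL, in the dark, for 12 to 16 hours. In the morning, wash three times in PBS, move to 30% sucrose until the hearts sink, and freeze in OCT. Cut 10 µm sections, permeabilize with 0.2% Triton X-100, and use red and far-red secondaries.

The junction marker is the one most likely to suffer. N-cadherin and beta-catenin generally tolerate formaldehyde, whereas ZO-1 and connexin 43 can be fussier. For those, fix for one to two hours at room temperature and hold in cold PBS overnight, if you can stay that long. Choose 4% overnight when morphology matters most, as with injured hearts.

Avoid methanol, acetone and heat retrieval, which can destroy GFP fluorescence. If the junction antibody turns out to need retrieval, recover the signal with chicken anti-GFP. With only twelve fish, test the full stain on a few spare sections first and keep the rest at minus 80 °C.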